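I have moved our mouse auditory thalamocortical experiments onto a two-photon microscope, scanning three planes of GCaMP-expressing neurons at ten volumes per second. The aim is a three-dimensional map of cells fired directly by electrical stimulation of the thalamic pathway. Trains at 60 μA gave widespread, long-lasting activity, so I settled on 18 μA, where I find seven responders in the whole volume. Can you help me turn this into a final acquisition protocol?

A map of those seven cells would probably label many true targets as unresponsive. The widespread events are UP states, and their threshold often lies below that of short-latency spiking. Avoiding them by weakening the input sacrifices direct responses under any microscope. Data on this ordering are scarce, so test it with cell-attached recordings at increasing currents.

Put an electrode in layer 5 and select a current at which four pulses at 40 Hz consistently produce UP states in normal ACSF. Hold that setting while introducing high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate). Start mapping once UP states have ceased and you have verified an unaltered early field potential. Persistent bursts mean trying less current in both baths. Average at least nine burst-free trials, then wash back to check recovery.

Calibrate detection against recorded spikes, because your indicator and slow scan may miss single spikes. The solution itself can also silence some targets. Finally, check latencies by patching, and identify antidromic cells with CNQX plus APV.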